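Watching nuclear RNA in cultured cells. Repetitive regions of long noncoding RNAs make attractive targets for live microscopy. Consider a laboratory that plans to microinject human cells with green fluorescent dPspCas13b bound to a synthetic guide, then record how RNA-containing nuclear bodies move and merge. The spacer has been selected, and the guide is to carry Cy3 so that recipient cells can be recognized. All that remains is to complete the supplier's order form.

The natural first choice is whichever dye position is cheapest, often the 3′ end. In a PspCas13b guide, however, that end is the direct repeat recognized by the protein, and Cy3 there can prevent labeling although the cells still fluoresce. Order 5′-Cy3-spacer-repeat-3′-OH instead, confining any stabilizing nucleotides to the 5′ spacer end and keeping the repeat native. For RfxCas13d, modify the 3′ end, where its spacer lies. This rule rests on limited zebrafish evidence, so check it in your cells by comparing green puncta with those from unmodified and non-targeting guides.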